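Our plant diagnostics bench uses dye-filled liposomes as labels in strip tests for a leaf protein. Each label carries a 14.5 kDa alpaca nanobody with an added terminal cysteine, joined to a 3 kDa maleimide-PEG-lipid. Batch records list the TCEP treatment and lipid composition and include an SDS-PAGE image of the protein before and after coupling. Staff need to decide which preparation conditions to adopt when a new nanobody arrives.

Every attached lipid adds about 3 kDa, so band position carries information that coupling yield misses. For this protein, 17.5, 20.5 and 23.5 kDa suggest one, two and three anchors. Extra anchors can form because TCEP can open even the buried disulfide.

1. Reduce aliquots with 200-fold TCEP for either 5 minutes at room temperature or 15 minutes on ice, to help spare that bond. Include 15 minutes at room temperature as a harsh reference.
2. Desalt promptly, because reduction continues while TCEP remains.
3. Couple at pH 7.4 to liposomes with 4 mol% each of maleimide- and methoxy-PEG-lipid. Using 8% maleimide encourages multiple capture, while 1–2% can waste half the protein or more.
4. Quench with 100-fold cysteine over maleimide and run the gel before dialysis, so free protein is counted.
5. Calculate anchors as (band mass − 14.5) / 3 and efficiency as conjugated / (conjugated + free). Adopt conditions giving both high efficiency and mostly single anchors, since efficiency alone would pass over-reduced material.
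6. Test strips with positive and negative leaf extracts. Gels only suggest the anchor count and cannot show whether binding has changed.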